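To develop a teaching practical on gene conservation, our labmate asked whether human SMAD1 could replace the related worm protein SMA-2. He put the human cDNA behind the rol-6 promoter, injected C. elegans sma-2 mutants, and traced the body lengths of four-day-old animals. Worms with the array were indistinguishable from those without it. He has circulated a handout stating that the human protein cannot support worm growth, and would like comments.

This result cannot yet be blamed on the human protein, because even a worm Smad may fail under rol-6. Both rol-6 and dpy-7 can express effectively in the hypodermis without restoring length in a Smad mutant. He should make elt-3 his first hypodermal driver and include worm sma-2 as a matched control. The evidence for that preference is uneven across laboratories and does not establish what a human Smad will do, so he should check both promoters with the worm gene.

I suggest repeating the work this way.

1. Choose a null background where available, to avoid interference from a defective protein.
2. Express each coding sequence from the native sma-2 promoter. The worm version defines achievable rescue. Leave in small introns, exclude large ones with possible enhancers, and validate any tags.
3. Test both proteins under elt-3, bearing in mind that even the worm version may rescue incompletely.
4. Try myo-2 and marg-1 constructs for pharyngeal muscle and marginal cells, singly and together. Then add each hypodermal construct to the pair, including his original plasmid. A construct with no effect by itself can markedly improve on pharyngeal rescue, so omitting this step could hide real activity.
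5. Recover several lines for every condition, selecting by fluorescence in larvae to avoid size bias.
6. Trace synchronized worms grown at 20°C at 96 hours after egg laying, and again at roughly 120 hours when all are laying. Earlier maturation can inflate a four-day difference.
7. Express each line's result as 100 × (mean length with array / mean sibling length without array − 1), alongside the native-promoter control.
8. Before crediting the pharynx with any effect, inspect long reporter exposures for hypodermal signal, and confirm that dpy-7 expressed from those promoters leaves a dpy-7 mutant unrescued.

The handout should report failure to substitute only under conditions where the worm protein rescues and the human protein is expressed but does not.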